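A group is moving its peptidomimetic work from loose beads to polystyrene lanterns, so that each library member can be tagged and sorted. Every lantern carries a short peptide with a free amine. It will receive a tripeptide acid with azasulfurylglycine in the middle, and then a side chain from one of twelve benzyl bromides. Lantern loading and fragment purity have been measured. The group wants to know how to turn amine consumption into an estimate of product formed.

Begin with the ways an amine can disappear. It can accept the whole fragment, or only the N-terminal residue if the activated fragment breaks apart. Therefore:

Amine consumed ≈ intact chains + shortened chains.

The last term can dominate, so consumption cannot give yield. Subtracting the missing residues gives a way to distinguish them:

Shortened mass = unsubstituted target mass − 94 Da − the fragment's C-terminal residue mass.

Breakdown probably starts with deprotonation of the sulfonyl-bound hydrazide nitrogen. Changing supports leaves that hydrogen present, so it must be replaced temporarily.

Treat the Alloc-protected tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane for 1 hour at 0 °C, then 18 hours at room temperature. Purify, and cleave the ester with 1:1 TFA/dichloromethane for 1.5 hours. Couple with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours. Cap, remove Fmoc with piperidine, and alkylate while Alloc shields the N-terminus.

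The evidence covers one peptide family, so verify both coupling and alkylation by LC-MS of cleaved lantern slices.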